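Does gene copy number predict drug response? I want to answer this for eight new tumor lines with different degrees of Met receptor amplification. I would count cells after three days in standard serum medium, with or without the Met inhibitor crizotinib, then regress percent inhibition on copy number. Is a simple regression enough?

A quick fit could treat lines that never divided as drug resistant, distorting your slope. In one recurrent mouse mammary tumor line, Met-amplified cells stall without the receptor's ligand, hepatocyte growth factor (HGF). With it they grow, and crizotinib inhibits them. Reports from different labs conflict, so check all eight. Wash the cells, take starting counts, and test drug against solvent with and without 250 ng/mL HGF. Fit each medium separately, using only lines whose controls grow. Wherever growth requires HGF, keep supplying it and use the response measured with it.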